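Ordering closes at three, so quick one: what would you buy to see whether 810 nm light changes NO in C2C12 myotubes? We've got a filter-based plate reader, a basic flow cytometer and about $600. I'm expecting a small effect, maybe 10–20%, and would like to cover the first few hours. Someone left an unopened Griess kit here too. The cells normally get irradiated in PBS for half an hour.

I'd buy DAF-FM diacetate and use the plate reader with fluorescein filters, around 485 nm excitation and 520 to 535 nm emission. Add black clear-bottom culture plates, sodium pyruvate, an NO donor such as DEA NONOate, and L-NAME if money remains. That should be close to your budget, but price the dye first, and get anhydrous DMSO if you have none.

Skip the cytometer, because myotubes are too large and fragile to detach and run reliably. Griess is also a poor fit, as its detection limit of around 1 µM is likely to hide a change this small. Keep the kit for checking your donor or trying 24-hour supernatants.

I'd also swap the PBS for phenol red-free HBSS with calcium, magnesium, glucose, 20 mM HEPES, 8 mM pyruvate and about 100 µM L-arginine, so add whatever you lack to the order. Half an hour in plain PBS starves myotubes and encourages them to lift, and their constitutive NO synthases depend on calcium. The NO response to red light can also vanish without a suitable fuel, and glucose may not replace pyruvate. That's uncertain for myotubes at 810 nm, so run your first plate with and without pyruvate, each with its own shams.

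Load with 5 µM dye for 30 to 45 minutes at 37 °C, wash gently and rest for 20 minutes. Read a baseline, irradiate, then read immediately and every 15 to 30 minutes. The signal is cumulative, so compare the background-subtracted rise over each well's baseline with that of sham wells. Dye leaks out over time, so for points beyond about two hours, load separate wells shortly before reading.

A 10 to 20% effect is near this assay's limit, so use six to eight wells per condition and at least three independent differentiations. Match the sham temperature, and include irradiated dye-only wells and 100 µM donor. Pretreatment with 1 mM L-NAME tests for synthase involvement, although light may also release NO from existing stores.

If DAF-FM is out of stock, get a fluorometric nitrite kit based on 2,3-diaminonaphthalene. It's much more sensitive than Griess, but first check that you have filters near 365 nm excitation and 410 to 450 nm emission.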